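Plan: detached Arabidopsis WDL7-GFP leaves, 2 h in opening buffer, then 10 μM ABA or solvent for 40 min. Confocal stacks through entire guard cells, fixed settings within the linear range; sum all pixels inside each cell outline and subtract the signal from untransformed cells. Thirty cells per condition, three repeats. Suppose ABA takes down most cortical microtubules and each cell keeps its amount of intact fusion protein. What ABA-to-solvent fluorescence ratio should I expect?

Expect a ratio of about 1.0, give or take ordinary scatter between cells and repeats.

Summed fluorescence tracks the number of intact GFP molecules, which is unchanged. Could release from microtubules make the cells read dimmer? It would if the measurement used peak brightness, thresholded filaments or a single cortical plane. Here the stacks cover the entire cell and every pixel inside the outline counts, so signal leaving the filaments is recovered in the cytoplasm. Linear detection counts bright and faint pixels proportionately, and subtracting the untransformed signal removes autofluorescence without discarding diffuse GFP.

ABA-treated cells should look hazier, with fewer bright filaments, but give essentially the same total.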